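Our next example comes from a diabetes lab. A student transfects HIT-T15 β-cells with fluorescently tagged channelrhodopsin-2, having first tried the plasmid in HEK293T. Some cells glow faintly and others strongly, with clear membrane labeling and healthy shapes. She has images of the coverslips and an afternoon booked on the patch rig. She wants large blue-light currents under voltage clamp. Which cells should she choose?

Most people would start with healthy, bright cells, and here they would be right. Brightness can mislead when the tool is a STIM1 fragment that must open the cell's own Orai channels. In that arrangement, extra actuator can yield less calcium unless the matching channel is supplied too. But look at what she transfected. Channelrhodopsin is itself the pore, so each working copy in the membrane adds conductance without needing a partner channel. She should patch the well-labeled cells, hold voltage and light intensity constant, and report current divided by cell capacitance.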